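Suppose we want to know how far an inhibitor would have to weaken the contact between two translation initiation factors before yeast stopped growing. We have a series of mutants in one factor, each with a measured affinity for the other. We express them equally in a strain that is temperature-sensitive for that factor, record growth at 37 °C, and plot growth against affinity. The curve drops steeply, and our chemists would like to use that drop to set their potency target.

A protein that has stopped working in the heat has not necessarily stopped binding. Our curve may therefore describe a contest with the host's leftover factor. At equilibrium, the mutant's share of bound partner is (M/Km)/(M/Km + R/Kr), where M and R are the free mutant and resident concentrations, and Km and Kr are their dissociation constants. With equal free concentrations, tenfold weaker binding earns about a tenth of the bound partner. Alone, that same mutant might bind plenty. We could be handing the chemists far too easy a target.

So we redraw the curve first. Shuffle the same constructs into a deletion strain, verify by blot that the resident protein is gone, and measure growth at 37 °C again. Include a partly defective mutant with normal binding, whose score should hold steady. Include the healthy mutants as well, because if a protein assembles with itself, resident subunits can disguise defects.

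Findings differ among labs, so overlay the two curves to see what happens for your factor. Give the chemists the deletion-strain curve.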